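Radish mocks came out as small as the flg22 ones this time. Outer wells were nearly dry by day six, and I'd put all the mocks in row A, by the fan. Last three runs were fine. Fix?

Evaporation almost certainly stunted your mocks. Rerun it, since position and treatment can't be separated on this plate.

1. Fill the outer wells with sterile water and use only the inner ones for seedlings, adding plates if needed.
2. Randomise mock and flg22 wells within every plate.
3. Seal the lids with micropore tape, move the plates away from the fan, and rotate their positions daily.
4. Mark the starting liquid level and check on day three. Radish drinks a lot, so if levels are falling, replace the medium in every well with the matching fresh treatment.

If wells still dry down, stand the plates in a loosely covered clear box with damp paper, or use larger wells. Mock weights should return to the range of your three good runs.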